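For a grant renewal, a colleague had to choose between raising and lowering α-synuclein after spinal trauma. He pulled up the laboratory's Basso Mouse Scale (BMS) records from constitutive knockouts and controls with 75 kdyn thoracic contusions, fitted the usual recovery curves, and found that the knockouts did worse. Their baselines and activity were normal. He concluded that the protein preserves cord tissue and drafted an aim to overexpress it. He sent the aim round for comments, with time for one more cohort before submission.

Score both genotypes before and 15 minutes after a D1/D5 agonist before committing to either direction. Knockouts can fall about two BMS points short even when more of their axons survive. Trauma probably increases the dependence of stepping on descending dopamine, revealing a weakness that baselines, shams and activity records miss. The aim could therefore push the protein the wrong way. A direct agonist bypasses release and asks whether the remaining circuits can work.

The next cohort should run as follows.

1. Collect drug-free BMS preoperatively, on days 1 and 3, and weekly from day 7. Build the recovery curves from these alone.
2. After scoring on days 7 and 14, administer SKF-81297 at 1 mg/kg intraperitoneally. Preferably randomize each genotype to drug or vehicle, to control for retesting and lasting drug effects. If the model changes, pilot 0.1 to 2 mg/kg.
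3. Have the same blinded raters repeat the assessment 15 minutes later, recording plantar stepping (BMS of at least 4).
4. Measure movement time for 10 minutes with and without drug to detect general stimulation.
5. Compute post-injection minus pre-injection BMS per mouse. Compare genotypes and, with vehicle groups, test the genotype-by-treatment interaction.
6. Count axons and neurons to about 600 µm from the epicentre, since spared white matter area can hide differences. Analyse by sex, as neuron sparing may be limited to males.

Transient rescue in knockouts alone, at unchanged activity, points to surviving circuits short of drive. Matching gains suggest nonspecific facilitation. No gain leaves structural damage, insufficient dosing and other transmitter deficits open.

This test rests on slender evidence and cannot prove dopamine deficiency. Controls that already step may have little room to respond, so he should consider adding some with comparably low scores. The renewal should base tissue claims on the counts and test the value of lowering α-synuclein through temporary suppression after injury, which may not share the knockout's problem.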